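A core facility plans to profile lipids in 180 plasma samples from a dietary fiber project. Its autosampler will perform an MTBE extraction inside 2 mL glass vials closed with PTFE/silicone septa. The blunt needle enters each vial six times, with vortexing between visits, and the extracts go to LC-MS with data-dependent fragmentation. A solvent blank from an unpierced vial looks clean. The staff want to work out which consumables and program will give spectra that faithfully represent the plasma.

Start from what a spectrum contains: ions from the plasma, the reagents, and anything the solvent has extracted along the way.

Before the first puncture, MTBE touches only glass and PTFE, which explains the clean blank. Six punctures fracture the thin facing, and each later vortex throws solvent against exposed silicone. Polysiloxanes enter the upper phase with the lipids, where they can suppress ionization and win fragmentation scans. Blank subtraction cannot restore either loss.

It follows that every layer of a pierced septum must tolerate the solvent. **Use unbacked PTFE discs**, which should lower polysiloxane peaks by around two orders of magnitude. Red rubber backing is only a partial remedy, and a pre-slit septum probably exposes silicone from the outset.

That choice has two consequences. First, a blunt needle can punch plugs from the disc, so **fit a conical side-port needle, point style 5**. A bottom opening still clogs sometimes, even on a cone. Second, the hole stays open, so hold waiting vials at about 4°C, work promptly, and add labeled standards before extraction.

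The liquid handling follows from partitioning. Bring 25 µL of plasma to 800 µL in 50% methanol, add 750 µL of MTBE, vortex, centrifuge, and take about 520 µL from the top. Some phospholipids and lysophospholipids stay behind, so repeat with 600 µL of MTBE and take about 860 µL. Use it pure, because a blend with methanol and water can separate while standing. Match the draws to the observed phases, leaving a final 100 µL or so to protect the interface.

Finally, a valid blank must undergo all six punctures and every vortex. Compare closures by the ladder of peaks 74.019 Da apart, since the expected reduction rests on one platform and concerns background rather than identifications. Inspect for fragments and leaks, weigh pierced vials over the longest delay, and determine recovery, linearity, precision, and carryover.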